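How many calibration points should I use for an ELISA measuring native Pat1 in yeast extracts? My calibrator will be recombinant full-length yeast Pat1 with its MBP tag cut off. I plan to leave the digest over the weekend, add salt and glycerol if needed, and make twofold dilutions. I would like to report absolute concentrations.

Adding salt and glycerol days later is routine, but Pat1 forms condensates that resist both (in screening, so exceptions are possible). Lost calibrator would inflate your results however many points you use.

Arginine dissolves these condensates, more readily after an hour than after a day. Titrate it early beside NaCl and glycerol at constant pH. Spin, check supernatants on a gel, and compare RNA binding and ELISA response with never-condensed protein in matching additives.

Skip the weekend wait, choose the mildest treatment that passes, and make eight dilutions from the quantified supernatant.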